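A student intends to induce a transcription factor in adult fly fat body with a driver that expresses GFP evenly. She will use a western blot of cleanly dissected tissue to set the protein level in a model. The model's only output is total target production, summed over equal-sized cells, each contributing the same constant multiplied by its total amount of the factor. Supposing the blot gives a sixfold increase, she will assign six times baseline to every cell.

**1. What should she check first?**

She should check how the output depends on individual cells. With N cells and a shared constant k, summing k times each cell's level gives N × k × the mean level. Only the mean enters, and the blot measures its fold change.

**2. When would assigning a bulk ratio to every cell mislead her?**

It would mislead if induction were uneven and she needed a typical cell's level, or modelled a threshold or saturation. Activated AOP accumulates strongly in only about a quarter of adult female fat body nuclei under a driver that gives uniform GFP. Such questions therefore call for staining the protein and counting responders. Her model asks none of them.

**3. Could uneven induction change her prediction?**

It could not. Four cells at six times baseline contribute 24 units. One cell at 21 times baseline and three unchanged cells also contribute 24. Every distribution with that mean gives the same total, so she should enter sixfold and run the model as planned.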